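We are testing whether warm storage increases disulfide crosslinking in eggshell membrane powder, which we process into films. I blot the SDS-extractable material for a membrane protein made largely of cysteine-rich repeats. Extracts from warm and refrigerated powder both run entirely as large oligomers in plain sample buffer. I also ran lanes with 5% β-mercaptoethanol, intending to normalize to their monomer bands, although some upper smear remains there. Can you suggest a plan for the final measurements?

A quick analysis would call the powders equally crosslinked and could misjudge their protein amounts too. The non-reduced lanes are at their ceiling, because extra disulfides cannot move an already oligomeric subunit into the oligomer pool. The remaining smear suggests that 5% reduces this protein only partly, making that monomer band a poor measure of the total. Those lanes may be your most useful ones, however, as incomplete reduction should liberate the least crosslinked subunits first. Build the comparison around a range of doses.

1. Make fresh extracts with 100 mM N-ethylmaleimide and no reductant, so that free thiols are capped during handling. Should this alone reveal a measurable monomer and oligomer mixture, ordinary non-reducing blots will suffice.
2. Distribute each extract among SDS buffers giving final β-mercaptoethanol concentrations of 0, 1, 4, 10 and 30%. Use a fume hood. This range is unvalidated and may need adjusting for your extraction.
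3. Hold protein concentration and contact time constant, and heat all tubes together at 98°C for ten minutes.
4. Run warm beside refrigerated at each concentration. Add a ladder, and put a negative control lacking reductant between the untreated pair and the others, since reductant spreads sideways. If space is short, postpone replicates and keep the intermediate concentrations.
5. Blot the whole gel with its wells attached. Score each lane as oligomer signal divided by the sum of monomer, dimer and oligomer signals.
6. Select a concentration at which the refrigerated sample plainly contains both monomer and oligomer. Apply it unchanged to independently stored and extracted batches.

The approach rests on limited evidence, so confirm that more reductant shifts signal toward monomer and that any storage effect points the same way across usable doses. Disregard comparisons in which both lanes sit at the same extreme. Estimate total extracted target from the highest dose only if the upper material disappears. More surviving oligomer after warm storage would show greater resistance to reductant, which indirectly supports heavier crosslinking in the extractable protein.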